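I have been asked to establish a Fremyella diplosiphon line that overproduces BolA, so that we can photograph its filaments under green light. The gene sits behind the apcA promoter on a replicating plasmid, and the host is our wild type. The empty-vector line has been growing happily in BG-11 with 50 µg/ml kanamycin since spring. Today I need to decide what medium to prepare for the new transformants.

What catches my eye is a strongly expressed shape regulator on a replicating plasmid. Heavy selection probably favors extra copies and lethal BolA levels, so our usual dose could be over ten times too high. I will start at 3.5 µg/ml, my probable ceiling, with a backup near 2. Early growth can overstate the sustainable dose roughly fourfold, so I will subculture several times, pelleting samples and rejecting doses that leave blue or pink supernatant, which signals lysis. These thresholds rest on limited observations, so I will also check plasmid retention and BolA levels.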